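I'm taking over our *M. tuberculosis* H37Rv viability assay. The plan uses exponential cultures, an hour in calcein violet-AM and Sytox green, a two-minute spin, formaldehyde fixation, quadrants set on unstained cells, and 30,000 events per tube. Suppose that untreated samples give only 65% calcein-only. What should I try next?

I'd be tempted to replace the harshest step simply because it's harsh. But what a method detects can be hardier than the specimen. Alkali separates DNA strands, yet some cleaned-up alkaline extracts somehow sequence well by methods needing paired ones.

Formaldehyde is my alkali. I could waste weeks on gentler fixation and extra washes while still undercounting live cells.

Both stains tolerate this fixation, and young cultures should reach about 90–95% calcein-only, with 0–5% Sytox-only. Live cells carry some background Sytox, which those quadrants can misclassify. So I'll keep the unstained calcein threshold and redraw the Sytox boundary around the whole dual-stained live cluster. If a large double-positive population remains, I'll check the culture's age and repeat with a fresh one.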